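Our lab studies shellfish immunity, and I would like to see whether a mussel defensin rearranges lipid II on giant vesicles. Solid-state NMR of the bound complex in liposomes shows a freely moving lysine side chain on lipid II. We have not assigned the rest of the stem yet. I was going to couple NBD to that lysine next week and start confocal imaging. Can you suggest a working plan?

Put the NBD on the omega end of the undecaprenyl tail instead. A lysine side chain can keep moving while the stem's backbone is held rigid, and labelling it may still erase clustering. This is documented for only one ligand, so compare both positions if you can.

Make omega-azido lipid II, couple NBD-alkyne by click chemistry, and image treated and untreated vesicles at about 0.4 mol% probe. Then verify assembly with unlabelled material, using atomic force microscopy on supported bilayers containing either 1 mol% lipid II or none.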